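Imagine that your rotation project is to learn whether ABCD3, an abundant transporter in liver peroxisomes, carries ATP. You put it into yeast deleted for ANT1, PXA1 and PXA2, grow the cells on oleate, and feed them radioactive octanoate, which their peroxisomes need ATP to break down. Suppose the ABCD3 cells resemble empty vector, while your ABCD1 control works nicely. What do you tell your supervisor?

If you say that ABCD3 cannot carry ATP, you may be reporting a false negative. You fed those cells oleate, and the resulting oleoyl-CoA appears to compete with ATP for ABCD3. Your control escapes because ABCD1 prefers longer chains. So grow the strains again, overnight, on two percent ethanol, without fatty acids or Tween 80. They will still break down octanoate well enough. Then compare ABCD3 with vector grown the same way. Competition hasn't been demonstrated with purified protein, so add oleate back to parallel flasks and ask whether the gain falls.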